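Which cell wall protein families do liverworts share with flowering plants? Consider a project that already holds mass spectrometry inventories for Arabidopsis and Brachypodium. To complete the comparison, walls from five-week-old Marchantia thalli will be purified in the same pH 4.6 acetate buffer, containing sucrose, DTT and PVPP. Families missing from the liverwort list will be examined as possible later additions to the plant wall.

An apparent absence can originate in the blender. Marchantia browns severely in this buffer, although its total phenolics resemble those of Brachypodium, and oxidized phenolics can bind proteins and hinder identification. Before disrupting the thalli, therefore, supplement the PVPP and 20 mM DTT with 10 mM tris(2-carboxyethyl)phosphine (TCEP), a reductant that works in acid, and restore the pH to 4.6. Prevention is essential because the dark products persist through gel filtration. TCEP visibly lightens extracts, but any gain in identifications is unmeasured, so check missing families against the genome before drawing evolutionary conclusions.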